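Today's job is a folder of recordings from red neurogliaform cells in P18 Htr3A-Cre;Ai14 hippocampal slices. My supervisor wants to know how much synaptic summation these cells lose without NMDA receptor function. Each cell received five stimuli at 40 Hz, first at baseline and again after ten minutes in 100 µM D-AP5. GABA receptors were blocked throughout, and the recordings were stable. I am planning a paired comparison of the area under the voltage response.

These traces come from cells that Cre turned red and whose NMDA receptors were then blocked through the bath. Would any have been spared? That happens when Htr3A-Cre is used to delete floxed Grin1, where about half the labeled cells keep substantial NMDA current and each needs a functional check.

Here Cre only supplies the color. AP5 acts regardless of recombination, so I have no escaping cells to sort out. I'll include every cell, subtract its AP5 area from its baseline area, and run the paired analysis, accounting for cells from the same mouse.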